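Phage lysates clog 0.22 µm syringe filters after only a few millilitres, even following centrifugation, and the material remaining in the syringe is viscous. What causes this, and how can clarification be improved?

The likeliest cause is bacterial DNA released during lysis, which stays in the supernatant and blocks the membrane along with fine debris. Capsular polysaccharide is next, especially with mucoid hosts. Treat 1 ml with DNase for 30 minutes: if it thins, DNA was responsible, and if it stays slimy, suspect polysaccharide.

For the next batch, work in this order:

1. Add DNase I at 1 to 10 µg/ml with 5 mM magnesium chloride and 1 mM calcium chloride, and incubate for 30 to 60 minutes at 37°C. Packaged phage DNA is protected.

2. Centrifuge at 10,000 × g for 20 minutes at 4°C. Leave the loose material above the pellet behind, and spin again if the supernatant is cloudy.

3. Filter through 0.45 µm and then 0.22 µm PES membranes, using a bottle top unit above about 50 ml. Replace a slowing filter, since forcing it can rupture the membrane.

If polysaccharide is the problem, dilute two to fivefold in SM buffer before spinning and add a glass fibre prefilter. Harvest soon after lysis, omit added sugar from the medium, or use a less mucoid host. For stubborn lysates, a depth filter takes a much heavier load.

Titre before and after filtration the first time, because a clogged membrane can retain a lot of phage.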